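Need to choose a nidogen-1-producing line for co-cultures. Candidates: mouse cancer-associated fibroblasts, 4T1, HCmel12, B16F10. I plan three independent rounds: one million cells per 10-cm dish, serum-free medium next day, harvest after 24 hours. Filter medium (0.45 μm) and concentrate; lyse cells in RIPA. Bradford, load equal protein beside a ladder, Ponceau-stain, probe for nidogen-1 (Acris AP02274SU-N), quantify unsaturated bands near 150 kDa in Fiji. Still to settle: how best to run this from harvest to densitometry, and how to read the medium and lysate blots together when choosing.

What I need for co-culture is the line that releases the most nidogen-1, so I first ask whether equal protein loading measures that. It gives nidogen-1 as a share of everything in the medium, and a line that secretes heavily or leaks protein during starvation will look weaker. Together with unequal growth, that could reorder lines within roughly twofold, but is unlikely to overturn a strong band against faint ones. Recording cell numbers and total recovered protein lets me convert to output per cell.

I also wonder about the Bradford, since RIPA detergents interfere and melanin can add absorbance. Clearing and diluting the lysates, with buffer-matched standards, should keep this small, and Ponceau will reveal a substantial loading error. The medium contains no RIPA.

Nidogen-1 binds laminin and collagen IV, so some may stay in matrix that RIPA extracts poorly. A weak lysate band therefore would not exclude a good producer, but the medium still reports the soluble supply.

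I would go ahead, washing three times before adding equal volumes of serum-free medium. At harvest I would count cells and check viability on a parallel dish, spin the medium, add protease inhibitors, pass it through a low-binding filter and concentrate all samples identically, recording volumes. I would scrape cells into cold RIPA, run reduced samples with all four lines on each gel, and include a dilution series to confirm linearity. After imaging Ponceau and probing, I would measure background-subtracted 150 kDa bands in Fiji and normalise to whole-lane stain, also calculating medium signal per cell from the fraction loaded. I would choose the line with consistently highest medium signal, using lysate as support. Strong medium with weak lysate suggests efficient export, while the reverse suggests retention or matrix deposition. I expect the fibroblasts to lead, but would let the blots decide.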